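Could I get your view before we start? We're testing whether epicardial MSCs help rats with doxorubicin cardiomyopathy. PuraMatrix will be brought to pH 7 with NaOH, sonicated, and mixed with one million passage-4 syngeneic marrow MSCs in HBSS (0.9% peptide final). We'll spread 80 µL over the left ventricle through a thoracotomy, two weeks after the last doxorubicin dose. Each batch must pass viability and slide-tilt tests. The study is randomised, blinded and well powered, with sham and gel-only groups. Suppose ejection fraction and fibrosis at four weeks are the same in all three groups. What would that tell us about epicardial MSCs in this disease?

A null would speak to epicardial MSCs only if the hearts had actually been exposed to them, so I would trace the dose from tube to tissue. Cell injury during preparation seems unlikely. PuraMatrix is acidic as supplied, but you neutralise and sonicate it before adding cells, and you test viability. Rejection is also a weak explanation with syngeneic cells, and passage four is reasonable.

Timing could limit the benefit, since some myocyte loss will already be permanent. Still, doxorubicin injury continues to remodel after dosing stops, so treating at two weeks is a fair test of rescue. Provided your sham animals are clearly impaired, that defines the scope of the answer without undermining it.

What concerns me is whether the coating stays on. This peptide assembles when its pH is raised or it meets salt. By neutralising it and adding HBSS beforehand, you trigger that assembly away from the tissue, while sonication breaks the network into fragments that must reconnect. The resulting soft gel has no specific means of bonding to epicardium. It may hold on a tilted slide yet slip from a wet, lubricated surface beating several hundred times a minute, especially once the lung reinflates against it. Doxorubicin-treated rats may also have effusions, and there is no infarct wound to offer a stickier surface. If the material ends up in the pleural space, both gel groups effectively become shams, giving exactly the three-way tie you describe. Blinding and statistical power would not reveal that.

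I would therefore read that outcome as showing that this formulation, applied this way, gave no benefit, leaving the efficacy of epicardial MSCs unresolved. Early loss is a real risk, although the gel may well hold. Before starting, apply labelled cells to a few doxorubicin-treated rats, close the chest as usual, and quantify viable cells on the ventricle at one and seven days. Launch the main study once you have seen a substantial layer persist there.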